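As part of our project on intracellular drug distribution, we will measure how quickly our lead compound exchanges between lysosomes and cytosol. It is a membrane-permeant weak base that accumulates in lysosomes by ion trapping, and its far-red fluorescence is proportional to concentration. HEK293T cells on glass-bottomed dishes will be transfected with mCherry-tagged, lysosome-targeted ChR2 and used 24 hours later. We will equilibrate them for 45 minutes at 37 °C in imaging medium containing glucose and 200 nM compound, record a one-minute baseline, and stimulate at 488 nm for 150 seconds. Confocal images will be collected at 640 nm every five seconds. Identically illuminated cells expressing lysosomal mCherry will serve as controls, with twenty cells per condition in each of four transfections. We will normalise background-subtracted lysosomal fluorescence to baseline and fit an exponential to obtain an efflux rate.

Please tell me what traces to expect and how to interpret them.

Before predicting a curve, I would ask what in this design shows that light actually weakens the trap. Nothing measures pH, so its rise is only an assumption. It is a natural one for a channel that conducts protons, but the small amount of experimental evidence on this system suggests an answer that general principles would not supply. With V-ATPase active, stimulating lysosomal ChR2 usually makes HEK293T lysosomes more acidic within a couple of minutes. Extra pumping may outweigh the leak, though the cause is unsettled.

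The likely result is retention or further uptake in ChR2 cells against flat controls, leaving no efflux to fit. A dish loaded with pHrodo Red dextran, spectrally separated from mCherry, would reveal this by brightening under blue light.

For the measurement itself, switch to lysosomal NpHR3.0 and stimulate at 594 nm, after confirming with lysosomal pHluorin that pH rises. Fluorescence from your compound should then fall. That fall reflects membrane exchange only if it is distinctly slower than the pH shift.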